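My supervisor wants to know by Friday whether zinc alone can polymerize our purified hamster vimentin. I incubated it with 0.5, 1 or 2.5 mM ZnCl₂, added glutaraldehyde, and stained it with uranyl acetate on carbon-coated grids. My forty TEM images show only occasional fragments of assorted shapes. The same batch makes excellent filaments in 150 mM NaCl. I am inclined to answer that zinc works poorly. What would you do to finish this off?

Vimentin can assemble extensively in zinc and still leave very little on a negative-stain grid. The product consists of long, thick bundles, orders of magnitude larger than single filaments. They may fail to stick or come off during blotting, although the reason has not been established. Your images therefore cannot show that assembly was poor. What matters most now is to look at the reaction by light microscopy, with no transfer or washing.

1. Bring the protein to 10 µM in 5 mM PIPES, pH 7.0, containing 0.1 mM DTT.
2. Pipette 5 µL onto each of three slides. Stir in 5 µL of 1, 2 or 5 mM ZnCl₂ to reproduce your series. The highest dose is the best documented and serves as the positive control.
3. Set up controls with 150 mM NaCl, without salt, and with zinc but no protein.
4. Apply coverslips and wait about 15 minutes at room temperature, preventing drying. Scan broadly by differential interference contrast before magnifying any fibres. Judge NaCl assembly from your grids, because those filaments are too thin to resolve optically.
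5. Centrifuge parallel reactions for 30 minutes at 100,000 × g and run pellets beside supernatants on a gel. A strong pellet band suggests that the grids missed the product.
6. Verify that the fibres are protein. React vimentin with a tenfold molar excess of FITC for 15 minutes, desalt, combine with four parts unlabelled protein, and repeat the assembly for confocal imaging.
7. Look for associated zinc by adding 1 mM Zinquin acid to an unlabelled reaction before covering it. Excite near 360 nm and record at 450–520 nm.
8. Treat a 500 µM zinc reaction with 1 mM TPEN for 30 minutes. Disorganized fibres and weaker Zinquin fluorescence argue against irreversible aggregation.

If you find bundles, tell your supervisor that zinc assembles the protein in vitro, at concentrations far above free cellular zinc. Glass and mixing may affect their shape, and these images cannot show how filaments pack inside them.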